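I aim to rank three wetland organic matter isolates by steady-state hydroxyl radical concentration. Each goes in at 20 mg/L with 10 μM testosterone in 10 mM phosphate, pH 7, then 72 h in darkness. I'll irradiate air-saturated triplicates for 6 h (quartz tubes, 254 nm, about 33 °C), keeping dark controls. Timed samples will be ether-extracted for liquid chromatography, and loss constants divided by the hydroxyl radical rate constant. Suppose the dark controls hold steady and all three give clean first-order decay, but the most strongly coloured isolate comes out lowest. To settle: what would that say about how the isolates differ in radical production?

It would say essentially nothing about radical production. The ranking most likely reflects how much each isolate shades testosterone from the lamps.

Testosterone's conjugated ketone absorbs strongly near 245 nm and reacts directly under 254 nm light. Could that loss be small beside the radical reaction? At a rough hydroxyl radical concentration of 10⁻¹⁶ to 10⁻¹⁵ M and a rate constant of about 5 × 10⁹ M⁻¹ s⁻¹, radicals would remove only around 1 to 10% in 6 h. Direct photolysis is likely to far exceed that. The most coloured isolate screens the most light, so it would give the slowest decay even if it made the most radicals. Steady dark controls cannot exclude this, and direct photolysis also gives clean first-order kinetics. The calculated concentrations would therefore be inflated.

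Irradiate testosterone in buffer alone, measure each isolate's absorbance at 254 nm, and check whether isopropanol suppresses any loss. For the ranking itself, switch to terephthalate at 365 nm, follow hydroxyterephthalate formation, and account for light screening.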